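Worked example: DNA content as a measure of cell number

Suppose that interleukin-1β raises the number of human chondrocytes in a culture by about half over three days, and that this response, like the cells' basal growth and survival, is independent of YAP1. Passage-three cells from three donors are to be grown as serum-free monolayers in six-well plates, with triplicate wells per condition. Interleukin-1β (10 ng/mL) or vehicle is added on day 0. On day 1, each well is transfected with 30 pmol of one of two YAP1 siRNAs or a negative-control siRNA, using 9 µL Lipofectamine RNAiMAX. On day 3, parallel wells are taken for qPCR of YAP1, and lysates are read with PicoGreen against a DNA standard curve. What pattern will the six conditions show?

I start with what PicoGreen relies on: DNA that is freely accessible, in a roughly constant amount per cell. Cartilage challenges the first requirement because its dense matrix needs digesting. These cells, though, are passaged monolayers with little matrix, so ordinary lysis should work. They are also essentially diploid, and a modest shift in cell-cycle distribution would be small beside a 50% rise in number.

Could the YAP1 siRNAs kill cells non-specifically and mimic blocked proliferation? They would need to remove about a third of the stimulated cells to erase the increase. Yet 30 pmol in roughly 2 mL is about 15 nM, a routine dose, and any lipid toxicity is shared with the negative control. Sequence-specific toxicity is unlikely to affect both siRNAs alike, and it should also lower DNA in their vehicle wells, which would expose it.

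I therefore expect three similar vehicle values and three similar interleukin-1β values, each about 1.5 times its matched vehicle. YAP1 mRNA should fall substantially with both targeting siRNAs, with or without cytokine, while DNA content follows interleukin-1β alone. Donors may differ in absolute yield, but should show the same pattern.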